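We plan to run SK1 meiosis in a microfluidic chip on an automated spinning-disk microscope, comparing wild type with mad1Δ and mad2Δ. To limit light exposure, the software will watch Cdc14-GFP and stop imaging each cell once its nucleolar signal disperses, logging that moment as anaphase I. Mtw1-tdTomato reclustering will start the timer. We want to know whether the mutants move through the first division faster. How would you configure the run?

In SK1 cells without Mad1 or Mad2, Cdc14 often leaves the nucleolus while the kinetochores are still in one cluster. Your stopping rule would therefore end many recordings before the usual sign of metaphase I had appeared, and label those cells as being in anaphase. Your timer would also show the mutants as simply faster, when they actually take longer than wild type to get from reclustering to splitting.

The most important change is to keep recording after release, because no later analysis can recover frames that you never took.

1. Continue imaging each cell until its kinetochores have clearly moved to opposite poles. Save light by lowering the exposure instead.
2. Have the software detect reclustering, splitting and Cdc14 release independently. Remove any rule that searches for one event only after another, and compare some calls with the movies by eye.
3. Export the time from reclustering to splitting as a separate result. Do not merge it with metaphase I, or the shorter total will cover up the slow stage.
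4. Export release time minus splitting time with its sign intact, and plot one point per cell. Points below zero are reversals, while events in the same frame have an unresolved order.
5. Give mad3Δ a chamber. It has no checkpoint but shows neither the reversal nor the lag, which makes it the right comparison for your mutants.
6. Load sister strains carrying Rec8-GFP and Mtw1-tdTomato, including wild type. For each genotype, establish that the large drop in Rec8 signal comes after splitting and lines up with poleward movement. That drop marks anaphase I onset in mad2Δ, but its reliability in mad1Δ is still unproven.

Then set the anaphase call by genotype. Keep Cdc14 release for wild type and mad3Δ, use bulk Rec8 loss for mad2Δ, and enable the Rec8 call for mad1Δ once it has met the test in step 6.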